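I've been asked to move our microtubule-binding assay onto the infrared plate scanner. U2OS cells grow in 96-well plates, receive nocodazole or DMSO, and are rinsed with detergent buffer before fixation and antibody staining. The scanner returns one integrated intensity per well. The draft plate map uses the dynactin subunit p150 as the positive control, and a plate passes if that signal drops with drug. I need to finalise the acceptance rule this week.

What is actually in a well after that rinse? There are microtubules, but also nuclei and other insoluble material, and the scanner adds them together just as a gel lane would. My drug effect is therefore whatever those other structures gain, minus whatever the microtubules lose.

That rules out p150. Nocodazole can raise retained dynactin, along with dynein, BICD2 and LIS1, apparently by sending them to the nuclear envelope, where they withstand detergent. We could reject plates on which depolymerisation worked perfectly. I can't normalise to any of them either.

I'll pass plates on a fall in tubulin plus MAP4, and correct for cell number with a DNA stain. Since the scanner can't resolve a nuclear rim, I also need a companion plate for the confocal, with DMSO and nocodazole wells, each extracted and unextracted. Dynactin's relocation is partly inferred and may differ in our cells, so that plate will show whether it happens here. Any test protein that rises or stays level gets the same imaging, because neither reading excludes binding.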